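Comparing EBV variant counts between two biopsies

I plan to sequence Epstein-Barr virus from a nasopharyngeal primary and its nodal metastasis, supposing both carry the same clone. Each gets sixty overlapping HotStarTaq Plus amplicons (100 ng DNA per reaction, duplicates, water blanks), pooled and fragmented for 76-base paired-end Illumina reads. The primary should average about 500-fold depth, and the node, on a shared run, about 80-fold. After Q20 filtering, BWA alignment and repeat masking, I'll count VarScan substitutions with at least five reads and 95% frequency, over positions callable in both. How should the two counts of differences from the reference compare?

If I imagine ending up with clearly different counts from the same clone, despite clean blanks and good duplicate reactions, I would first suspect the unequal depth, which those controls cannot see. Could errors at 80-fold coverage give the node extra variants? A false call needs at least five reads, and 95% of the reads at that position, to agree on the same wrong base. Q20 bases are wrong about 1% of the time at worst, so even five matching random errors are vanishingly unlikely. Systematic misalignment could produce such agreement, but repeats are masked, and any remaining misalignment should affect both samples similarly.

Next I would look further back, at a Taq error copied into most of an amplicon. That would require amplification from roughly one template molecule. However, 100 ng represents roughly 15,000 cells, and the tumour cells typically carry multiple EBV episomes. Even a node that is mostly lymphocytes should supply hundreds to thousands of templates, leaving any early error far below 95%.

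Finally, could the node lose real variants at the threshold? At 80 reads, a fixed variant can tolerate four discordant reads, and I would expect fewer than one. In a poorly covered amplicon with under 20 reads, a single error could drop a true call. Sites already near 95%, perhaps because primer sequence contributes reference bases, could also fall on either side. Counting only positions callable in both removes the main effect of depth, so these should be a small fraction of sites.

I therefore expect the two counts to be essentially equal, with nearly all the same substitutions. The node may fall short by a few borderline calls, but its lower depth should not inflate its count or produce anything like a sixfold gap. I would go ahead as planned and inspect the reads at any discordant site before treating it as biological.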